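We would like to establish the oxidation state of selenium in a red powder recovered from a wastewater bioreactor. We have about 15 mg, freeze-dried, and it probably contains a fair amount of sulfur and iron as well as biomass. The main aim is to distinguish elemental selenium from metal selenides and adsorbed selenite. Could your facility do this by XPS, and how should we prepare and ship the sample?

XPS can answer part of this, but selenium K-edge XANES would be the better choice. XPS readily separates selenite, near 59 eV in Se 3d, from reduced selenium. However, elemental selenium, around 55 to 56 eV, overlaps with selenides and Fe 3p, while sulfur interferes with Se 3p. It also probes only the top 5 to 10 nm, so biomass may mask the particles.

XANES measures the bulk, tolerates iron and sulfur, and can estimate proportions against elemental selenium, iron selenide, adsorbed selenite and organic selenium standards. It needs synchrotron time, but a few milligrams usually suffice. Low-power Raman is a useful local alternative for identifying elemental selenium and mixed selenium and sulfur phases. The red colour suggests elemental selenium, although iron oxides could contribute.

Before booking, digest 1 to 2 mg for total selenium, iron and sulfur by ICP, since XPS is unlikely to help much below about 1% selenium by weight. Allow 3 to 5 mg for XPS and reserve the rest for XANES and Raman.

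Pack the powder unmounted in sealed glass vials, ideally under nitrogen or argon because selenides oxidise in air. Ship it cool and dark with desiccant, including hazard information and its history of air exposure. Confirm beforehand that the instrument operator accepts wastewater solids and potentially volatile selenium and sulfur, and request a cooled stage.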